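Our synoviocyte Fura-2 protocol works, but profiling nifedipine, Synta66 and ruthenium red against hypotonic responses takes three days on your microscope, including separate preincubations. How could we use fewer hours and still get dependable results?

I'd move the preincubations off the microscope and stagger the coverslips, so that one records while the next ones load and incubate. Put the inhibitor in during the 20 to 30 minutes of de-esterification, or start earlier if your Synta66 exposure is longer, since it acts slowly. Keep your established concentrations, and include the drug in both isotonic and hypotonic solutions.

Check nifedipine first. If responsive cells ignore 50 mM KCl (replacing NaCl), L-type involvement is unlikely and you can drop it. Otherwise, record its whole wash-in against a drug-free baseline. It can itself raise calcium in some non-excitable cells, possibly including yours, and an unseen rise can mimic block. If calcium rises, substitute verapamil, also tested alone.

Match DMSO across all conditions so that one vehicle group serves all three drugs. Run blocks of four coverslips in shuffled order, with about two minutes of baseline and five of hypotonic challenge, dropping recovery unless you analyse it. With changeovers, three blocks should take two to three hours. Repeat on at least three independent preparations, and count those as your replicates. Use one challenge per coverslip, because repeat responses often run down, and keep the nifedipine shielded from light.

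If you need concentration curves, a plate reader with injectors and 340/380 excitation is the better choice. Use three or four wells per condition and inject gently, with an isotonic injection control because shear alone can trigger calcium signals. You lose single-cell detail, so confirm the main findings on the microscope.

If you expect little inhibition, try the drugs you keep together and separate them only if the response changes.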